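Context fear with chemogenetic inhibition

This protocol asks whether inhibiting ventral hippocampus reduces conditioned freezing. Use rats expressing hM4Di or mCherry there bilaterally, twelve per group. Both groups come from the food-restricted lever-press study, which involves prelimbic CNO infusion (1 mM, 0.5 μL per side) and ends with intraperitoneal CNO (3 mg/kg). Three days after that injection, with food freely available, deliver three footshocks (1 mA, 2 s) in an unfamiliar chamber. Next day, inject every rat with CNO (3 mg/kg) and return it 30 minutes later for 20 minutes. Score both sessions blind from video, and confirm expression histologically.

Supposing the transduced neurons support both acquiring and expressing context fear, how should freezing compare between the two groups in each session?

The comparison depends on when the receptor is active. hM4Di has little effect without its ligand, so neurons that support both acquisition and expression will be impaired only in a session with drug present.

One concern is that the earlier treatments could carry over and weaken learning. That would require substantial inhibition 72 hours after the last injection. CNO and the clozapine formed from it clear over hours, and the small prelimbic infusion came earlier still. A few acute exposures are also unlikely to cause lasting circuit changes or receptor desensitisation. Similar shock reactions and post-shock freezing would support this expectation.

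Clozapine could also affect movement at test, but sedation is usually slight at this CNO dose, and the mCherry rats receive the same injection.

During conditioning, both groups should therefore freeze very little before the first shock and increase their freezing similarly across the three shocks. At the next day's test under CNO, the hM4Di rats should freeze less than the mCherry controls, with the gap possibly narrowing late in the 20 minutes as control freezing extinguishes. That difference reflects impaired retrieval or expression of context fear. The neurons' role in acquisition goes untested because they were functioning during training.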